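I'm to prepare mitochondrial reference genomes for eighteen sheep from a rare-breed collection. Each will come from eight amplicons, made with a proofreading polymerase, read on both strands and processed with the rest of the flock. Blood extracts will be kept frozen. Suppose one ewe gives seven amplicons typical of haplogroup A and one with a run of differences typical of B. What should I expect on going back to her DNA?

Polymerase error is the first thing people would suggest, but a proofreading enzyme is hardly going to write another haplogroup's markers. More relevant is that her sequence will be a composite of items handled apart, among similar items from other animals. In any composite like that, misplacement can affect either the few or the many. An authentic item passes its retest whether or not its companions belong with it.

So I have two main outcomes to expect. Going by human mitochondrial work, the likelier is that the B amplicon is a stray and comes back as A. I can't put odds on that for sheep. The other is that it comes back as B because she really is a B ewe, and seven amplicons came from a flockmate. If I stopped at that satisfying repeat, I'd publish an unusual A reference that belongs to no animal.

A reproduced B fragment wouldn't validate the genome, then, since it could be the only piece that is hers. I'll set up both sides together from the frozen extract: the complete B amplicon, including overlaps, and at least one of the seven covering sites where A and B differ. I'll assign each without reference to the other. Two A results should mean replacing the odd amplicon in full. Two B results mean resequencing her entire genome. If I still get one of each, I'll look for contamination or a nuclear copy.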